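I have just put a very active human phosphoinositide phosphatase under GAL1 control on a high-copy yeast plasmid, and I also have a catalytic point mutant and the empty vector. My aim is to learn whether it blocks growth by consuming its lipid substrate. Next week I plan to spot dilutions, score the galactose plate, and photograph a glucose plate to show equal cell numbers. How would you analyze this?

Score both plates, starting with glucose. Promoter leak may supply enough wild type to inhibit growth there, while full induction may let a slightly active mutant inhibit too. Failure of both on galactose would therefore not show that catalysis is dispensable.

Control cell numbers by matching densities of fresh, independent transformants grown in glucose. Conclude from whichever plate shows the mutant growing like the vector while wild type struggles. If neither does, adjust expression. This pattern is not established for every enzyme, so keep both plates and confirm the mutant protein is made.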